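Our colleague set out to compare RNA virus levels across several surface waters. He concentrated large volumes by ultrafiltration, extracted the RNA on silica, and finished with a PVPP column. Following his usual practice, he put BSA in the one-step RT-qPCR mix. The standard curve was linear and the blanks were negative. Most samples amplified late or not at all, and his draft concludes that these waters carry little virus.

That conclusion is premature, because his controls never tested the extracts. Residual humic substances can delay amplification by many cycles after both purifications, and BSA alone may scarcely shorten the delay. He should repeat samples and standards with T4 gene 32 protein at a final 25 ng/µL, keeping non-acetylated BSA at 400 ng/µL. This can restore several cycles, apparently at the reverse transcription step. The evidence is sparse and inconsistent between laboratories, so he should measure how far spiked target RNA lags in extract versus water, both with and without the new protein.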